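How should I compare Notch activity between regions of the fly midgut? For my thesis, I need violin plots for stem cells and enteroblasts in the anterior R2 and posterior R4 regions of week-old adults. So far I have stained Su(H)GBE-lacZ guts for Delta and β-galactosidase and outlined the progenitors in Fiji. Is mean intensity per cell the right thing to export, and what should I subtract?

Mean intensity is fine, but your stem cell violins would mostly show staining noise. Those cells have weak Notch activity that Su(H)GBE-lacZ does not pick up, and no subtraction will restore it. Repeat the staining with E(spl)mβ-lacZ, which generally detects them while labelling enteroblasts much more strongly.

Since both types will now express lacZ, identify stem cells as small and Delta-positive, and enteroblasts as their Delta-negative progenitor neighbours. Shrink your outlines in three dimensions to limit spillover, and avoid saturated images. Export each cell's mean, then subtract the median for the same cell type and region in reporter-free guts. Keep even the dimmest values.

Next, show that the weak signal depends on Notch. Induce Notch RNAi in adults with Dl-Gal4 and temperature-sensitive Gal80, shifting from 18°C to 29°C for up to seven days. Stem cells should fall towards background, unlike controls with the same temperature and reporter dosage. Isolated stem cells in those controls should also carry signal.

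The reporter has only qualitative support, so run these checks in both regions.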